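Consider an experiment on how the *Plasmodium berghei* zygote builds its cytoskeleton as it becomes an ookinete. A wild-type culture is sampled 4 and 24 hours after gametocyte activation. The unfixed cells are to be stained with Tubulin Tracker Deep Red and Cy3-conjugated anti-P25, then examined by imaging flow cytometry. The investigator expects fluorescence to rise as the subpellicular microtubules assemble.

Direct staining will probably show the reverse. Zygotes display a discrete focus, but intact ookinetes remain nearly dark despite having about 60 subpellicular microtubules, apparently because the dye cannot enter.

**Treat the 24-hour cells with 250 µg/mL L-α-lysophosphatidylcholine for 2 minutes, then wash before staining.** Beforehand, disperse clumps through a 26-gauge needle and reserve an untreated aliquot. The 4-hour cells need no treatment.

Treat, wash and stain in PBS containing 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Incubate with dye at 1:2000 and antibody for 45 minutes at room temperature. Resuspend in calcium- and magnesium-free Dulbecco's PBS, filter through 40 µm mesh and acquire. Gate on P25, circularity and aspect ratio, ignoring tubulin signal.

Only some ookinetes will label, so report that fraction. Compare staining patterns between stages, because brightness depends on dye access as well as polymer content. The evidence is qualitative and laboratories' results are mixed, so check that treatment reveals peripheral staining absent from your untreated aliquot.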